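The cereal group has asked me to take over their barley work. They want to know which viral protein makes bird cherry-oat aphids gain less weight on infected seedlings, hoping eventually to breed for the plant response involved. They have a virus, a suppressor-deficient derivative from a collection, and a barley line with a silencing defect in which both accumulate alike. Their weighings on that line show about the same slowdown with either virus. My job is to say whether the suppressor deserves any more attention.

The breeders care about what happens in normal barley, and all these weights come from a line with altered defenses. Aphids there could be eating too little under one virus and eating something harmful under the other. I would see the same slowdown, so I cannot yet dismiss the suppressor or trust the line.

I will need six groups, with mock, intact and deficient virus on both the mutant and its parent cultivar, and titers confirmed. The parent with intact virus defines what I am trying to explain.

For growth, I will start at least 24 day-old nymphs in each group and take (ln day-five weight − ln starting weight)/5. Then all of them go onto healthy parent seedlings for another weighed interval. Recovery means regaining the growth rate of transferred mock aphids from the same barley genotype.

For feeding, I will book the electrical penetration graph rig for about 15 fresh adults per group, at 12 hours each. I will compare phloem ingestion with the appropriate mock over the full run and both halves, so that I catch a late decline.

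Only the two assays together give me a label. Low intake with recovery points to deterrence, and normal or high intake with lasting impairment points to toxicity. Good feeding followed by recovery stays ambiguous, as does poor feeding without it.

Next comes the comparison that answers their question. If the deficient virus, at restored titer, gives the same mechanism as normal infection, the trigger need not be the suppressor, whose role may be keeping titer up. If intact virus does something different only in the mutant, that latent activity would send the breeders after the wrong response.

Afterwards I will assay any candidate deterrent and test whether barley deficient in it loses the resistance. I also want plants expressing the viral proteins alone and in pairs, including any overlapping product damaged in the derivative, since partners can mask each other. I do not know that barley shows this switch at all, and I cannot claim a toxin from these assays.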